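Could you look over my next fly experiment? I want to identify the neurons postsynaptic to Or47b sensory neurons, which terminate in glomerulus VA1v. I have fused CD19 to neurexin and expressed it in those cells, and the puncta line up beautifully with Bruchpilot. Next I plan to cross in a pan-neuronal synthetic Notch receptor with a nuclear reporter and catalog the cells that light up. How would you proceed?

Most people would trust that Bruchpilot overlap and start cataloging. Unfortunately, neurexin fusions can look just like yours and label projection neurons of other glomeruli, probably because ligand remaining on axon shafts also triggers the receptor.

Build two alternatives, with CD19's extracellular domain following the transmembrane segment of neuronal synaptobrevin or at the amino terminus of syndecan. Use a receptor bearing neuroligin's intracellular domain. Limit it to projection neurons across many glomeruli, and switch to a membrane reporter so you can see whose dendrites go where.

Now make the deciding measurement. For each ligand, count labeled uniglomerular neurons with dendrites outside VA1v, keeping multiglomerular cells separate. Drop any construct that exceeds driverless flies. Labs have had mixed results, and few glomeruli have been examined, so check my two suggestions just as strictly.

If expected VA1v cells are missing, stain for the receptor and try two ligand copies, then recount the mismatches. Report how often each partner appears per lobe with each passing ligand, and confirm surprises by electron microscopy or paired recording.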